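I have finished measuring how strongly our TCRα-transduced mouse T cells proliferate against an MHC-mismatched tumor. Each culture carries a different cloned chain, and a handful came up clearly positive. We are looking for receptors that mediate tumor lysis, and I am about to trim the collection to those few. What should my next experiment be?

Hold on to the whole collection. Cells can lyse a tumor without measurably proliferating against it, so trimming now might remove half your killers, although that figure is tentative. Rescreen everything side by side against the tumor and mitomycin-treated splenocytes bearing its MHC haplotype, with syngeneic stimulators and untransduced and vector-only responders as controls. Take forward anything positive with either stimulator. Then choose by direct killing of the tumor, with a syngeneic tumor spared, because splenocytes can reveal antigens your tumor lacks. Include some chains negative in both screens to check for further misses.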